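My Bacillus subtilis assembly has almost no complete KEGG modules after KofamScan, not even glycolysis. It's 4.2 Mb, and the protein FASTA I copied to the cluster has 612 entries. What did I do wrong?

Your protein file is the problem. A 4.2 Mb B. subtilis genome should encode about 4,200 proteins, so KofamScan saw only around 15% of them.

Most likely the copy was truncated or you picked up the wrong file. Run grep -c ">" on the original FASTA. If it has about 4,200 entries, copy it again and compare md5sum at both ends.

If the original also has 612, gene calling probably stopped early or used only part of the assembly. Rerun it with prodigal -i assembly.fasta -a proteins.faa -p single -o genes.gbk and check the count.

Then repeat KofamScan with -f mapper and the prokaryote.hal profile list. Glycolysis and the TCA cycle should come back essentially complete.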